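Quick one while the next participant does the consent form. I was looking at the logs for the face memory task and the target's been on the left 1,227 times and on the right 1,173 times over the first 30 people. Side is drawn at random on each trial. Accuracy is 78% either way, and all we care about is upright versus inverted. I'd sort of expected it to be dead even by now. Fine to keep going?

Yes, keep going. That's 51% on the left, just 27 trials off an even split, and with 2,400 random draws you'd see a gap at least that big over a quarter of the time. The proportion drifts towards half as trials accumulate, but the counts rarely match exactly.

With the same accuracy on both sides, it won't affect your upright versus inverted comparison, so leave the task as it is.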